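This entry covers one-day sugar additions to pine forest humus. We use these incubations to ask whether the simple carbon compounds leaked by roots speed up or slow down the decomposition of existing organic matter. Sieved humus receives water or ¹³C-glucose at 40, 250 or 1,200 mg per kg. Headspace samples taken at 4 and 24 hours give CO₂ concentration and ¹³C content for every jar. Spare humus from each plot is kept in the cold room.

1. Run ¹⁵N pool dilution alongside every gas incubation. Microbes can respire glucose while digesting humus for nitrogen, so native CO₂ may fall while gross nitrogen mineralisation rises severalfold.
2. Give three extra jars per treatment and replicate, including controls, well-mixed ¹⁵NH₄Cl (99 atom%, 3 mg N per kg) at matching moisture. Larger nitrogen additions can dampen the response.
3. Extract one jar each at 0, 4 and 24 hours, since label recycling distorts longer assays. Shake 10 g in 50 mL of 1 M KCl for an hour and filter.
4. Diffuse with MgO onto acid traps for three days. Measure ammonium-N per kg (M) and ¹⁵N atom% excess (E), because uptake hides production from concentration measurements.
5. Calculate gross mineralisation as [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ), or (M/t) × ln(E₀/Eₜ) for unchanged M. Compare intervals, since this assumes constant rates.
6. Calculate native CO₂ as total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control), where A is atom% ¹³C.
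7. Report each flux as amended minus control. Agreement strengthens your conclusion. Report lower respiration with higher mineralisation as decoupling, never as slower decomposition. Faster decomposition remains unproven, because microbial turnover also releases ammonium.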